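When does a signal stop marking its source?

A bright RNA spot in a nucleus seems to locate the active gene. Yet in fetal muscle, H19 RNA often lies far from both gene copies, possibly because it migrates once made.

Similarly, dye released by light-damaged mitochondria keeps glowing in the endoplasmic reticulum, so whole-cell brightness overstates what they retain. Both markers remain detectable away from what they represent.

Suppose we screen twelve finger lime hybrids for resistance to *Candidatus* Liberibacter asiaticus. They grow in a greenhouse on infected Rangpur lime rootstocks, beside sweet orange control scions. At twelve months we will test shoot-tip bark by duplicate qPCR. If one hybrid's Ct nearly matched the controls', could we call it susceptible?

The sampled tissue adjoins a reservoir of the marker, and whatever drifts in will be credited to it.

| Source | Marker | Misleading location |
|---|---|---|
| Gene | RNA | Distant spot |
| Mitochondria | Dye | Reticulum |
| Rootstock infection | Bacterial DNA | Scion stem |

We could therefore discard a resistant hybrid, probably because bacteria arrive from below and qPCR counts even dead ones.

Stem Ct alone cannot support the call. Even tips occasionally read at control levels while leaves stay negative and budwood transmits nothing.

- Test midribs and young flush repeatedly, ideally for two years.
- Graft apical budwood onto healthy sweet orange, testing recipients at 12 and 24 months.
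- Finally, cut to 5 cm above the union and test new leaves after 30 days.

Keep the hybrid if all remain negative while controls turn positive.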